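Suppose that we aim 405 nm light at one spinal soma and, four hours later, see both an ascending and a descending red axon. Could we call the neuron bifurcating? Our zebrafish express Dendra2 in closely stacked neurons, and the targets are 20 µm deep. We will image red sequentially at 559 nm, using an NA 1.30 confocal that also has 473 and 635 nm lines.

Green bleed-through is an unlikely explanation, since you excite the red form separately.

The claim depends on everything colored having one source. But light aimed into a thick, reactive specimen also does its chemistry on either side of the focus. Your violet cone will convert somata at neighboring depths, so two neurons with opposite projections could masquerade as one that branches. You could not yet call it bifurcating.

Repeat with primed conversion, which requires no beam-separating attachment at this NA. It narrows the zone to about 4 µm by gel estimates, probably because two colors must meet. Scan 473 nm at 2–4 µW and 635 nm at 1–2 mW simultaneously, at 2 µs per pixel, in a 4–5 µm circle inside the soma. Verify a lone red cell body in side views, wait 2–4 hours, and trace both axons back to it.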